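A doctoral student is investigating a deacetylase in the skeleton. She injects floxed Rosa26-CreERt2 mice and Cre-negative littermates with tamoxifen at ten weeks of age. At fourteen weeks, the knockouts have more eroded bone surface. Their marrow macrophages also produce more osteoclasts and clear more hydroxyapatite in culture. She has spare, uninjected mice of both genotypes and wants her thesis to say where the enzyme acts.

**Question 1. What can she conclude from the existing cultures?**

She can conclude that knockout marrow has a greater capacity to form osteoclasts. She cannot offer this as evidence of cell autonomy. For four weeks, the cells were exposed to a body in which other tissues also lacked the enzyme. Changed hormones, cytokines or stroma could have made precursors more responsive or more abundant, accounting for all of the effect. Standardised culture does not reset them, and further injected mice would share the problem.

**Question 2. What should she do with the spare mice?**

She should isolate their macrophages first and remove the gene afterwards. Each preparation, from both genotypes, is divided between vehicle and 4-hydroxytamoxifen, initially at 300 nM for 72 hours and adjusted for deletion and survival. She confirms loss by genomic qPCR or immunoblot, because a reporter may recombine more readily than her gene.

Next she adds RANKL, including a submaximal dose that leaves room for an increase, and keeps negative controls in M-CSF alone. She scores multinucleated TRAP-positive cells, TRAP in the medium and hydroxyapatite resorption. For each outcome, with mice as replicates, she calculates:

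Intrinsic effect = (treated − vehicle) in Cre-positive cells − (treated − vehicle) in Cre-negative cells.

**Question 3. How should she interpret the answer?**

She compares its confidence interval with the effect from injected animals. A similar increase supports action within the lineage. An interval near zero that excludes the earlier effect, despite efficient deletion, favours other cells, which lineage-restricted Cre lines can locate.

That outcome would not exclude functions in earlier progenitors or functions requiring cues found only in vivo. She should also consider removing paralogues together before dismissing the family. She cannot predict the outcome, since evidence for this kind of carry-over is limited to one kinase family in mice.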